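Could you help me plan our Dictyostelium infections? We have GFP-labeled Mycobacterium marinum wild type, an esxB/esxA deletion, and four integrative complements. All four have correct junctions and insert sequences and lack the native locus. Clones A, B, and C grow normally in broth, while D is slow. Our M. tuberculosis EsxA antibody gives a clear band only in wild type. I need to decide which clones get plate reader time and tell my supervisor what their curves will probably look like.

Use A, B, and C, and provisionally expect curves close to wild type. Growth in amoebae appears to require less EsxA than a blot can detect. Your wild-type band shows only that wild-type amounts are visible. The antibody may miss small amounts, and expression in broth may differ from expression during infection. Predicting mutant-like curves could therefore be wrong by nearly the entire gap between your controls.

1. Fix the selection now. All four pass the genotype checks, but drop D because slow broth growth would confuse the assay. Commit to reporting the other three.
2. Describe expression by probing lysates and culture filtrates for EsxA and EsxB, with long exposures beside the deletion mutant. Trace EsxB indirectly supports EsxA production because the two are coexpressed. Dilute wild-type lysate to estimate your detection limit. Keep the clones even if their lanes stay blank.
3. Infect alongside wild type and the mutant, following fluorescence for about 72 hours at 25°C in at least three independent experiments. Confirm similar starting loads and divide each curve by its initial value.
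4. At a time chosen beforehand, use those fold changes to calculate rescue as (complement − mutant)/(wild type − mutant). Zero means none and one means full rescue. Estimate uncertainty from the variation between experiments.
5. Accept clones that reproducibly outgrow the mutant and approach wild type, and report their expression separately.
6. If rescue fails, check the envelope lipid PDIM by thin-layer chromatography. Hemolysis cannot substitute, since PDIM-deficient bacteria can lyse red cells normally yet grow poorly in amoebae.

Tell your supervisor that the direct evidence is thin and the minimum EsxA requirement is unknown, so your infections will settle the matter for each clone. Restored growth also does not establish normal secretion, hemolysis, vacuole damage, or virulence in animals. Each of those claims needs its own measurement.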